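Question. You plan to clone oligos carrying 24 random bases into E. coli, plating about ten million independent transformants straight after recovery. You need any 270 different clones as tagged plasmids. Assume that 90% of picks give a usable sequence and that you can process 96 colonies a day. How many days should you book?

Model answer. A mixture passes through cloning before being sampled, and such steps can favour some sequences so strongly that further sampling keeps missing the others. Short-read assemblies of GC-rich bacteria can likewise omit whole gene clusters despite deep coverage. When every design in a pool is wanted, this makes forecasts from pre-cloning frequencies too hopeful.

For that to hurt, however, the job must require particular members, or sample deeply enough to keep meeting the same ones. Here any tag will do, and a few hundred colonies come from millions of independent transformants. Repeats should be rare even with considerable skew.

The ordinary calculation therefore holds. Dividing 270 by 0.9 gives 300 picks. Three days should yield about 259 usable clones, which falls short, so book four and pick straight from the plates.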